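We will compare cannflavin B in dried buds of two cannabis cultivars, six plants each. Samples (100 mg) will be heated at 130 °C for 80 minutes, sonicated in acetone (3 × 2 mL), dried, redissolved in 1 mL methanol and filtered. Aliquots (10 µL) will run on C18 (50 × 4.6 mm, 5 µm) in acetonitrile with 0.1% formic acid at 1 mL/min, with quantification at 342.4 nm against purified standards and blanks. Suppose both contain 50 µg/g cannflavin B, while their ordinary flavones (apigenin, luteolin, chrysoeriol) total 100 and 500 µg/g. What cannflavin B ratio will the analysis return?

The mobile phase contains no water. A C18 column separates flavones by retaining them from a partly aqueous solvent, and in essentially pure acetonitrile they are barely retained. Cannflavin B, apigenin, luteolin and chrysoeriol will therefore emerge together near the solvent front, at roughly half a minute to a minute on this column.

Overlap would matter little if the other compounds were scarce or transparent at 342.4 nm. However, they share the flavone chromophore, absorb strongly there, and outweigh cannflavin B twofold in one cultivar and tenfold in the other. Acetone will extract them, and the heating cannot be relied on to destroy them. The purified standard will still give a tidy peak and a linear calibration, and the blanks will be clean, so neither will reveal the problem.

Assuming similar recovery and response per microgram, the apparent contents will be roughly 150 and 550 µg/g. The analysis will return a ratio of roughly 3.7 to 1 in favour of the flavone-rich cultivar, although the true ratio is 1 to 1. Cannflavin A and other unretained absorbers could shift that figure, and six plants per cultivar will only make the false difference more convincing.

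We will therefore not read this peak as cannflavin B. Before running samples, we will switch to an acidified water/acetonitrile gradient, confirm that cannflavin B separates from the three flavones and cannflavin A, and check its peak in real extracts by UV spectrum or mass spectrometry.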